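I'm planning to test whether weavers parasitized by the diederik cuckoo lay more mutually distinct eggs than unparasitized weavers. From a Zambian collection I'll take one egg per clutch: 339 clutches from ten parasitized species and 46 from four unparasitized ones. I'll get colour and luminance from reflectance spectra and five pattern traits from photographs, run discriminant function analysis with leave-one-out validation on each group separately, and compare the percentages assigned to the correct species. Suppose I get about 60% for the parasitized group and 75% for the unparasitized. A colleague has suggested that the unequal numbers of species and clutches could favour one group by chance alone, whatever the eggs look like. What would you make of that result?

I wouldn't take that as evidence that unparasitized weavers have more distinct eggs, or as a refutation of your hypothesis. Your colleague is right, and the bias is large enough to matter.

With equally represented species, guessing gets 10% right among ten but 25% among four. That 15-point difference is as large as your whole gap. It can't simply be subtracted, because ten species also crowd the same trait space more than four, creating more opportunities for confusion even when typical pairs are equally distinct. Clutch numbers complicate things further. Roughly 12 per species, against 34, makes the unparasitized estimate noisier and could lower its cross-validated accuracy, while a dominant species could inflate either score. Leave-one-out validation fixes none of this.

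I'd repeatedly draw four of the ten parasitized species, subsample their clutches to match the unparasitized counts, and rerun the same analysis with equal priors. Then see where the unparasitized score falls in that distribution. Matched this way, the parasitized group could well equal or exceed it, reversing the apparent result.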